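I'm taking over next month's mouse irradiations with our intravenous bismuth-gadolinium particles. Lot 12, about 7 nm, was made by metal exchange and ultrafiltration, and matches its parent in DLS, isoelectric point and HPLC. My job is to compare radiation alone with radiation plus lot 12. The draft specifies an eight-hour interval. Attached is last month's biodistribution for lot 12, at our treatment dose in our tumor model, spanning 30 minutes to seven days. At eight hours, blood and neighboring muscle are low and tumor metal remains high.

The first thing I want to know is where the eight hours came from. An interval becomes doubtful when it has been inherited from a parent particle on the strength of routine characterization. Near the kidney's filtration limit, reprocessing may shift size by a nanometer or two without DLS showing it, and the derivative may linger in blood. That would call for Taylor dispersion sizing and a new time course before anyone picked a time.

Here the time course belongs to lot 12 itself, after all its processing, at the dose and in the model I'll be using. Whatever the exchange did to clearance is already in those measurements. They also show what I need at eight hours, which is metal retained in the tumor with little left around it. I'll keep the interval and set up the experiment normally.

1. I'll reserve enough lot 12 for all animals and prepare it according to the existing protocol.

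2. I'll implant the usual tumor line, choose group sizes from its known growth variability, and randomize mice once their tumors reach the starting volume.

3. I'll use four groups, receiving vehicle, particles alone, vehicle with radiation, or particles with radiation. That lets me separate sensitization from any effect of the particles themselves.

4. I'll stagger the injections so that each mouse reaches the irradiator eight hours after its own dose, and I'll log both times.

5. I'll keep anesthesia and handling the same throughout, with identical fields and radiation doses for the irradiated groups.

6. I'll have tumor volume, body weight and skin reactions scored blind, with humane endpoints and the analysis fixed beforehand.

The result will tell us whether this lot improves on radiation alone under this schedule, which is the question I was given. I can book morning injections and late afternoon beam time today.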